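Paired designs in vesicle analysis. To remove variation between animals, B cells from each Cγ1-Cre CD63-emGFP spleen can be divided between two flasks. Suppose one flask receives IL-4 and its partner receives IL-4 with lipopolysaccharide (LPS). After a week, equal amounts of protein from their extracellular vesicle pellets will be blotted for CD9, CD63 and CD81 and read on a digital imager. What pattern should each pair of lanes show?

Expect the partners to differ, because the stimulus determines which markers are detected even when the cells share a spleen. The LPS plus IL-4 lane should show all three strongly, with CD63 probably helped by better reporter induction. The IL-4-only lane should reliably show CD9, but not CD81 or CD63. Since serum might contribute CD9, incubate and pellet an equal volume of cell-free medium and run it alongside. Assess the IL-4-only preparation by whether CD9 clearly exceeds that blank, and do not fail it merely for lacking the other two.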